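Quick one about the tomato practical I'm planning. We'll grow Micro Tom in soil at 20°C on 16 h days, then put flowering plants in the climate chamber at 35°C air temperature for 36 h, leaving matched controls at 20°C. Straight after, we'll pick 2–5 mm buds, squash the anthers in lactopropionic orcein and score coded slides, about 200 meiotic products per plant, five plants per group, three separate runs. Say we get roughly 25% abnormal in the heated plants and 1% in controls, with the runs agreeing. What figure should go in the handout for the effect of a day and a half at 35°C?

Scoring meiotic products in a squash is a method honed on plants such as Arabidopsis, so it's worth checking what it needs from tomato. The products must stay together in their callose wall, and a normal intermediate stage mustn't look like a defect. Tomato meets both conditions. It forms its walls only after the second division, so a walled dyad or triad really is abnormal, whereas in many cereals a dyad is a normal stage. Your 2–5 mm range should bracket the tetrads, although some buds will be too young or too old to score.

Quoting the chamber setting also assumes that the buds follow the air temperature, and tomato buds are fleshier. Could they warm slowly or stay cool? To undermine your description, they would need to lag by many hours or sit several degrees below the air. A bud a few millimetres long in moving air equilibrates in minutes, which is negligible against 36 hours. Enclosed buds also transpire little, so I'd expect an offset of roughly a degree or two at most. Your handout describes plants kept in 35°C air, and any such cooling is part of their response to that treatment.

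The other assumption is that the cells you score were dividing during the heat. Tomato meiosis takes roughly a day or two and the tetrad stage is fairly short, so products collected straight afterwards will have gone through both divisions and much of prophase in the chamber. They are the right cells to look at.

I'd use the figure as measured: "After 36 h at 35°C air temperature, about 25% of male meiotic products in Micro Tom were abnormal, compared with about 1% at 20°C, an increase of about 24 percentage points." That is a steadier figure than "25-fold", which depends on only about two abnormal products per control plant.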